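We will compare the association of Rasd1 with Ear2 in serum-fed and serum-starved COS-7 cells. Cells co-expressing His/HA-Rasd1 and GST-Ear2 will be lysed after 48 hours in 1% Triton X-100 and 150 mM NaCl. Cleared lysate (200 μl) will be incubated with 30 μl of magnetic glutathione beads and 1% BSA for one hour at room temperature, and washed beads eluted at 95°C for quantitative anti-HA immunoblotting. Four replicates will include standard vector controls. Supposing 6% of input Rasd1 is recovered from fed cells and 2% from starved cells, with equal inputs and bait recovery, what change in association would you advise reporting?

Glutathione pull-down was developed for soluble GST fusions. It relies on the bait being extractable, the prey having little affinity for the tag or support, and the complex surviving lysis and washing. Here the bait is a nuclear receptor and the prey is a small G protein with a prenylation motif, so those assumptions deserve a check.

Overexpressed Rasd1 could stick to GST or the beads. However, Triton, salt and BSA all discourage this, and the vector controls measure it directly, provided they express GST alone as is usual. A shared background would not create the difference: subtracting one percentage point from each value gives 5% against 1%, a larger ratio. To explain the result, sticking would have to be about four points higher in fed lysates alone, which is unlikely and would be obvious in the controls.

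Extraction is the next consideration. Triton at 1% generally solubilises prenylated small G proteins, but it can leave chromatin-bound Ear2 in the pellet. Equal inputs and equal bait recovery show that the threefold difference does not come from having less of either protein in the assay, although the result describes only the soluble pool.

Complexes may also dissociate or form during an hour at room temperature, and Rasd1 may hydrolyse or exchange its nucleotide. Both lysates receive the same treatment, so such drift would more probably blur a difference than create one. It does mean that the percentages are recoveries, and should not be read as the fractions bound in living cells.

The appropriate report is that serum starvation reduced Rasd1 co-precipitation with Ear2 about threefold, from 6% to 2% of input, a decrease of roughly 67% at equal input and bait recovery. The GST-only background and the interval across the four replicates should accompany it. This supports reduced association after starvation, without establishing direct binding or a change in affinity.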